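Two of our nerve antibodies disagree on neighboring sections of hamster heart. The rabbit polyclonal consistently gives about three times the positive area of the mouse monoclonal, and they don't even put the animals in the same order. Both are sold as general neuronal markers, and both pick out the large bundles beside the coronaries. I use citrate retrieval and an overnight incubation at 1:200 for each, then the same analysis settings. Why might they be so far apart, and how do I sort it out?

My first suspicion is that the polyclonal is counting non-neuronal signal, possibly while the monoclonal misses fine fibers. A simple sensitivity difference should roughly preserve the ranking, so the reshuffling suggests variable background or fixation. Large bundles stain under almost any conditions and validate neither antibody.

Check the target proteins first, then look at the extra rabbit signal at high power. Thin, beaded fibers suggest real nerves, while diffuse myocyte or interstitial staining suggests background or real expression outside nerves.

- For background, titrate the polyclonal from 1:200 to 1:2,000 and block with 5% serum from the secondary's host. Include no-primary and matched IgG controls for both antibodies, since heart autofluoresces and anti-mouse secondaries can recognize hamster IgG.
- Shared analysis settings can exaggerate the gap because the stains differ in brightness. Set each threshold against its own background, then hold it constant across animals.
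- The targets may differ. Neurofilament favors larger axons, whereas PGP9.5 and beta III tubulin also show fine fibers, so both stains could be right about different populations.
- If the polyclonal targets PGP9.5 (UCHL1), myocyte staining may be specific, so clean controls won't exclude it. Mouse cardiomyocytes make this protein even when healthy, and more after infarction, and hamsters may be similar. Co-stain for cardiac troponin T and count only fiber-shaped profiles outside myocytes.
- The monoclonal's single epitope may be masked or poorly conserved in hamster. Try 1:50 to 1:200 with citrate versus Tris-EDTA at pH 9, and check whether the weakest hearts were fixed longest.

The most direct test is double immunofluorescence with cross-adsorbed secondaries on three or four of the most discordant hearts. Rabbit-only signal shaped like fibers points to incomplete detection by the monoclonal, while signal in other cells means the polyclonal overestimates nerve area. Hamster intestine makes a good positive control.

For quantification, match regions and fiber orientation and exclude the large bundles, because one can dominate a field. Repeat each antibody on a second set of sections too. If it can't reproduce its own ranking, the animals may differ by less than your sampling noise.

If it remains ambiguous, compare both with tyrosine hydroxylase, which labels the sympathetic majority of ventricular fibers, and keep the one that follows those fibers cleanly.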